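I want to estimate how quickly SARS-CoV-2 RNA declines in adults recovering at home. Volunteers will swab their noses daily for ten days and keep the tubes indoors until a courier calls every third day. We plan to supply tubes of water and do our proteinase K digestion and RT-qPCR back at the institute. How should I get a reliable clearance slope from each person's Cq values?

Supply tubes that already contain proteinase K, at 0.4 mg/mL in 1 mL of nuclease-free water. Otherwise, nasal RNases act for unequal times before pickup, which can distort your slopes. The enzyme keeps about two weeks unrefrigerated, and swab RNA about three days, so process on pickup day. Heat tubes unopened for 30 minutes each at 37°C and 75°C, treating them as infectious until inactivation is validated. Extract, then regress Cq on collection day. Because stability evidence is limited, first check storage with spiked nasal fluid and paired patient swabs.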